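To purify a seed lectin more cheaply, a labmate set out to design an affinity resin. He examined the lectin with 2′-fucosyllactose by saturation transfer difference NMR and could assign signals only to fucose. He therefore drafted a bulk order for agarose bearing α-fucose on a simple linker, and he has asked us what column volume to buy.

Before sizing the column, establish that fucose alone binds. The adjacent galactose could be essential yet invisible, contacting the lectin through hydroxyls or beside overlapped protons, in which case this resin might capture little. Compare methyl α-L-fucoside, the isomer 3-fucosyllactose and the original glycan separately at 2 mM under matched conditions. If the glycoside binds, try a small batch of fucose resin. If only the trisaccharides bind, retain a neighbouring sugar, and if only the original binds, retain galactose with its α1,2 linkage. Check negatives by competition before ordering, because slowly released ligands can also be silent.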